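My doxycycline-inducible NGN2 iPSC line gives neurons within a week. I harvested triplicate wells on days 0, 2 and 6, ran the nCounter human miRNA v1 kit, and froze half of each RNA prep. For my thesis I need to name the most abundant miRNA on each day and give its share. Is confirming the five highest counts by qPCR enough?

No, because that cannot expose a false negative. Your kit can leave miR-124 undetected even when qPCR suggests it makes up most neuronal miRNA. The evidence is limited, so measure it in your frozen RNA, together with two anchors that read well on both platforms, perhaps miR-302a and miR-96.

If it was missed, compute normalized anchor counts × 2^(Cq of anchor − Cq of miR-124) for each well, using only anchors well above background. Insert the mean across anchors, flagged as a qPCR-derived approximation, and recalculate every share before naming a winner.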